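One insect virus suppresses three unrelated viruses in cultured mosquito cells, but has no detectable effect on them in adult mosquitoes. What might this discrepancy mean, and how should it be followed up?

The likeliest explanation is that interference requires the viruses to share cells. In culture, nearly every cell can carry a heavy load of the insect virus, whereas in adults it may be scarce or absent in the tissues the other viruses infect, particularly the midgut.

Suppression of three unrelated viruses also suggests a general change in the cultured cells, such as slower growth, stress or competition for resources. Suspect this first if they were acutely infected C6/36 or another RNAi-deficient line, where a normally harmless virus can leave cells too damaged to support other viruses. Alternatively, the adult experiment may have missed a modest effect through a high challenge dose, a single time point or small groups.

I'd first measure the insect virus in individual midguts, salivary glands and carcasses, and confirm that the control mosquitoes don't already carry it. RNA FISH or immunostaining will then show whether it reaches the relevant cells. In parallel, repeat the culture experiment in an RNAi-competent line such as Aag2, with viable counts and an inactivated virus control. Follow viability in both lines with the insect virus alone through harvest day, since damage can emerge after challenge. Suppression confined to damaged cultures is probably nonspecific.

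If tissue overlap is poor, try another infection route or a naturally infected colony. If it is good, retest one challenge virus at a dose infecting about half the controls, sampling two or three times with 30 to 50 females per group in each repeat. A negative result with tight confidence intervals would then justify concluding that the protection doesn't extend to adults under those conditions.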